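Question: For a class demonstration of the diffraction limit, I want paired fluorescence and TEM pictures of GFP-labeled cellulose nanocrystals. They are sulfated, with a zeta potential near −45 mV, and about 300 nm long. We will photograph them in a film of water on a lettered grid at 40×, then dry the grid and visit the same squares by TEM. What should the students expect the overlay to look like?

Best answer: Beam damage to GFP is the usual concern, but your fluorescence pictures will be finished before any electrons arrive.

What matters more is that the specimen changes from wet to dry between exposures. As a liquid recedes, its surface pulls on anything that isn't anchored, rearranging the scene you have just recorded. Repulsion that keeps particles apart in bulk liquid is often too weak to resist this.

Even at −45 mV, then, expect spots with nothing under them, and heaps of crystals where there was no spot. Where a heap happens to land on a spot, students will think that TEM has resolved what light could not, although the heap formed after the first picture.

For a true overlay, deposit the crystals in 1% gelatin. It stops them wandering and clumping, preserves the fluorescence that simply drying first would largely lose, and leaves them visible in TEM. Combine about 50 µL of crystals at 0.002 mg/mL with 50 µL of 2% food-grade gelatin, give it 15 minutes at 45 °C, and cool. Leave 5 µL on the grid for 2 minutes, blot, and photograph promptly. Take it to TEM dry and unstained, and have the students match groups of spots before counting the crystals within one.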